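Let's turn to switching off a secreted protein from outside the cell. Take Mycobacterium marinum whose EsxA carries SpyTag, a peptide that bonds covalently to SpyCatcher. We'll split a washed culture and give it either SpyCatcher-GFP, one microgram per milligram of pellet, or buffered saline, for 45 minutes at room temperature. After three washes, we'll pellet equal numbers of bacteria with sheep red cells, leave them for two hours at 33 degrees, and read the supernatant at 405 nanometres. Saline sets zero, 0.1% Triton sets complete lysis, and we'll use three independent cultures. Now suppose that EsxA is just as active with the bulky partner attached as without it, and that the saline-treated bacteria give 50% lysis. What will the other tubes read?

I'm reading haemoglobin released from red cells, so if the attached partner leaves EsxA fully active, any difference would have to come from some other effect of the treatment.

Could GFP itself add absorbance at 405 nanometres? Some variants absorb there, but the amount is tiny. As a rough estimate, ten milligrams of pellet would receive ten micrograms of fusion protein, which would give an absorbance below 0.01 in a millilitre even if all of it carried over. Three washes remove most of it, and whatever stays on the bacteria is pelleted before the reading. That is negligible beside the haemoglobin from half the red cells.

Could the treatment reduce lysis by disturbing the bacterial surface? Washing might strip some protein, but both portions receive the same incubation and washes, and the 50% control already includes that effect. Bound GFP would have to obstruct contact with red cells broadly to matter independently of EsxA. I have little reason to expect that from a soluble protein attached at specific tags, especially when centrifugation presses the cells together.

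I expect the SpyCatcher-GFP-treated bacteria to give about 50% lysis, matching the saline-treated bacteria within culture-to-culture variation. Red cells in saline alone will read 0% and the Triton tubes 100% by definition, with both bacterial samples about halfway between them in absorbance.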